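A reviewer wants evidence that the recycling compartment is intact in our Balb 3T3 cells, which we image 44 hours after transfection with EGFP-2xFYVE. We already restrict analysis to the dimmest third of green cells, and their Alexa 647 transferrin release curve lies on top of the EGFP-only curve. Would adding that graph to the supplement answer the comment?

Stain Rab11a and γ-tubulin in those dim cells, and check confocal stacks for a centrosomal cluster that fills during a 45-minute transferrin load. Compare them with untransfected neighbours, EGFP alone and the non-binding double C215S probe, all of which should keep it.

Your graph cannot answer the reviewer. By sequestering PI3P, 2xFYVE can eliminate this compartment even at lower expression, while transferrin leaves at normal speed, apparently from early endosomes. If Rab11a is scattered, withdraw the claim and show the compartment in probe-free cells, using EEA1 staining for early endosomes.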